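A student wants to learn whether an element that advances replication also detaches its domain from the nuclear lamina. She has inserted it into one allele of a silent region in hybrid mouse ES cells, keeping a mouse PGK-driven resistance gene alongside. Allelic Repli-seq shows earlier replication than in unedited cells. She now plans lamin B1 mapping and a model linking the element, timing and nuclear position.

A quick interpretation would credit the element with an advance that the marker may have caused, and the lamina model would inherit that mistake.

**Question 1. What should she change before mapping lamina contacts?**

She should excise the marker or replace its promoter with human PGK, confirming the species by sequence. Although mouse PGK is often considered harmless, it can make a late domain replicate earlier, probably through transcriptional elongation. Human PGK gives drug resistance while leaving timing unchanged at most sites. Its transcript must be short and terminated, and should not point into a long gene, since either promoter can advance timing when driving a long transcription unit. She also needs a matched line carrying just the new cassette on the same allele at the same position.

**Question 2. How does she establish that the element moves timing?**

She profiles biological replicates of the parental, cassette-only and element lines. For each allele and 50-kb bin, she calculates T = log2(early/late), followed by:

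advance = (T of edited allele − T of homolog) − (the same difference in parental cells)

The last term accounts for homologs that already differed. She tests each bin and averages over the domain. The element line should advance, while the cassette-only line should remain within replicate variation. Because her model relies on that negative control, she confirms it with multi-fraction Repli-seq, which can expose small shifts in very late regions. She cannot skip this validation, as the direct evidence favoring human PGK over mouse PGK comes from a single locus.

**Question 3. When can she connect the element to nuclear position?**

She first checks control and element lines for readthrough using allele-resolved nascent RNA sequencing. If the control's timing has moved, she removes or redesigns the cassette. If the element increases transcription, she deletes the cassette and remeasures before claiming an independent effect. She then maps lamina contacts in the validated lines, including the control.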